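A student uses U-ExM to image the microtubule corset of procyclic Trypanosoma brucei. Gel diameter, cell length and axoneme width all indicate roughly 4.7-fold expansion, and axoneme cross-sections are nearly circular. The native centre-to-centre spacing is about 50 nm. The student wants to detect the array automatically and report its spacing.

**Should the detector be tuned narrowly to 235 nm?**

No. The expanded corset typically repeats at about 300 nm, nearly 30% above that prediction and apparently sixfold. Different structures in a cell can expand unequally, so agreement among the other measurements does not establish the corset's factor.

**How should its window be chosen?**

The student should measure broadly before narrowing. This means averaging the corset planes in about ten flat patches near the coverslip, Fourier-transforming them, and searching perpendicular to the microtubules at 0.8–2 times the predicted period. The dominant band is confirmed if it alone reconstructs the stripes and its removal largely abolishes them. Its mean period (1/frequency) and variation then set the window, probably near 240–380 nm. Evidence beyond one protocol is thin, so each new preparation method needs this check.

**What should be reported?**

The report should give the measured period, that period divided by 50 nm, and the gel factor. Dividing 300 nm by 4.7 would suggest a native spacing of 64 nm, which is unreliable because it assumes that the corset follows the gel.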